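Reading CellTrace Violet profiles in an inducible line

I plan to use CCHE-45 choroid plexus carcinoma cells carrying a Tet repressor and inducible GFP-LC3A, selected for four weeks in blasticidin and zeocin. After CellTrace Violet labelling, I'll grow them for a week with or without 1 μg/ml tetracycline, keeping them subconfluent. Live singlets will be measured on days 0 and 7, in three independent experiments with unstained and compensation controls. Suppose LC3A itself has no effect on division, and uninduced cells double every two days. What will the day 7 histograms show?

Let's start with what the detector sees, which is dye covalently attached to cellular proteins and shared between daughters at division. Seven days at a two-day doubling time gives us 3.5 doublings, so division alone reduces the signal about elevenfold. Protein turnover takes it somewhat lower, especially early on, but a well-labelled sample should remain clearly above autofluorescence. Carcinoma cells vary enough in size and labelling that neighbouring generations will probably merge.

Now we ask whether induction could add violet signal and imitate slower division. GFP is weakly excited at 405 nm, and tetracycline is itself fluorescent, but both emit mainly in the green, away from our roughly 450 nm window. To fake even half a division, they would have to add about 40% to the remaining dye signal. That is unlikely with bright labelling and GFP compensation, and induced cells without dye would show it directly.

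Could tetracycline really slow the cells? It can inhibit mitochondrial translation, but 1 μg/ml is a routine induction dose, and marked growth inhibition generally takes more. Losing half a division would require the doubling time to lengthen from 48 to 56 hours, and we would expect less than that. In the other direction, extra LC3A might speed degradation of labelled protein, but raising LC3 alone doesn't usually drive much additional bulk turnover, so removing the extra 30% needed for a comparable shift is unlikely.

So on day 7 we expect two largely overlapping, broad histograms, both shifted roughly elevenfold or somewhat more below day 0, probably without distinct generation peaks. The induced culture will be GFP-positive but should show no substantial extra dye-retaining population. If a reproducible shift did appear, cell counts and repressor-only cells with and without tetracycline would help us assign its cause.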